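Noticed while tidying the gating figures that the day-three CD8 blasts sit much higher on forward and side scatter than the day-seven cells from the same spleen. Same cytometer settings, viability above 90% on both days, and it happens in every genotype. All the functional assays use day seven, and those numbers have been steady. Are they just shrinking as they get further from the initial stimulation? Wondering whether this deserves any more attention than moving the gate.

Yes, that's normal. Day-three CD8 cells are near peak blast size, and they become smaller and less granular as the stimulation wears off and growth slows. With high viability, the same pattern in every genotype and steady day-seven results, it needs no extra experiments.

Set a scatter gate for each day and keep it the same across genotypes within that day. Just make sure the day-three scatter and singlet gates include the largest blasts. If the figures show both days, a line in the legend saying that gates were adjusted for the change in cell size will cover it.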